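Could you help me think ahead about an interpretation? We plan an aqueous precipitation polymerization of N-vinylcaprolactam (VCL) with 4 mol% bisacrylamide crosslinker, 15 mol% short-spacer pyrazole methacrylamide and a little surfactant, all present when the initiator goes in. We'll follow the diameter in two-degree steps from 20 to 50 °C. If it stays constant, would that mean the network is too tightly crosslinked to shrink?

That reading assumes that the responsive ingredient gets into the particles, although it has to compete with a faster one. In such mixtures, the early product can become inhospitable to whatever reacts slowly. A missing property may then mean a missing component.

Your methacrylamide outruns VCL, and VCL supplies the response. It is tempting to picture VCL wrapping around a comonomer core, but at 15 mol% in batch, this kind of comonomer can form essentially pure particles of its own. Its pyrazoles, held near the backbone, probably make the chains too hydrophobic for VCL to participate. The spheres still look uniform, so you could spend weeks cutting crosslinker from particles with nothing in them to collapse.

Measure only at 20 and 50 °C at first. Then weigh some dialyzed, dried product and take its proton NMR in deuterated chloroform with benzyl benzoate, integrating a pyrazole peak above 6 ppm that avoids the standard. A constant diameter without poly(VCL) signals points to exclusion. In that case, change to a long-spacer pyrazole methacrylate if you can. Otherwise, give VCL and crosslinker about three minutes' start, expect some enrichment to remain, and tune the delay by NMR.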